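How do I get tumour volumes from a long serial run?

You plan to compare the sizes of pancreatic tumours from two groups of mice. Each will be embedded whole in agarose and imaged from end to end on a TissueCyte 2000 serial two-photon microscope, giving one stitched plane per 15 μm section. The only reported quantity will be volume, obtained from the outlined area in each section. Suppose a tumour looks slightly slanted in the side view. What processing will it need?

Most people would simply add the areas and multiply by the section spacing, and here that is correct.

A slant deserves attention when the result depends on where one plane lies relative to another. In agarose-embedded tumours imaged on the TissueCyte 2000, each plane sits within about 20 μm of the next, but the deepest lies up to a few hundred microns to the side of the first. Anyone measuring an axis, a vessel's course or a three-dimensional shape needs spherical beads in the block to separate that drift from anatomy.

Your calculation uses only areas. An outline encloses the same number of pixels wherever it sits in the image, just as a pile of coins holds the same amount of metal when nudged sideways. The volume is therefore the same whether the slant is anatomical, instrumental or a mixture.

1. Stitch each plane with your usual settings, and include every section from the first appearance of tumour to the last.
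2. Outline the tumour in each plane. Apply one boundary rule to both groups, including how you treat necrotic regions, and keep the group identities hidden while outlining.
3. Convert each outline to an area A by multiplying its pixel count by the pixel width and height in microns.
4. Calculate V = t × ΣA, where t is the 15 μm spacing between planes. Divide by 10⁹ to convert cubic microns to cubic millimetres.
5. Compare the groups using one value per animal, and state that the volumes describe the tissue as embedded.

Beads and alignment between planes would change none of the terms in that sum. Leave the slant as it is, and calculate the volumes from the stitched planes.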